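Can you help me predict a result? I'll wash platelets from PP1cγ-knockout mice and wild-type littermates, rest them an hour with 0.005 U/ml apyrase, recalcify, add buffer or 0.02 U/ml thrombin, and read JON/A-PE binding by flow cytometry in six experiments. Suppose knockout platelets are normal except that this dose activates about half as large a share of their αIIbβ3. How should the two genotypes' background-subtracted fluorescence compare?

JON/A-PE was developed to detect activated αIIbβ3 on mouse platelets, and washed, thrombin-stimulated platelets are a standard use. It relies on an intact mouse epitope, divalent cations and access to the activated receptor. These samples meet those needs: the knockout removes an intracellular phosphatase, calcium is restored, and washing removes the plasma fibrinogen that could clot or compete for binding.

I do wonder about receptor number, because the signal reflects the number of surface integrins multiplied by the share activated. Fewer receptors could mimic poorer activation, and thrombin also brings internal integrin to the surface. But the knockout platelets are stipulated to be otherwise normal. It would take about twice the surface integrin to erase the difference, and even a 10% imbalance would only move the ratio to about 0.45 or 0.55. An activation-independent αIIbβ3 stain in parallel tubes would document this, but I have no reason to expect a distortion.

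Could the response be compressed at either end? Thrombin at 0.02 U/ml is a low, generally submaximal dose, and the halved activation is specified at that very dose. The small amount of apyrase limits ADP desensitization during the rest and is the same for both genotypes. With the same adequate antibody concentration and dilute platelets, binding should be roughly proportional to the number of activated receptors. Saturating those receptors with antibody preserves that proportionality.

I therefore expect the knockout's background-subtracted fluorescence after thrombin to be about half that of wild type, with both genotypes similarly low in buffer. I would use mean fluorescence on a linear scale and subtract each preparation's buffer value, since percent positive need not scale the same way. For illustration, if buffer reads 100 and stimulated wild type reads 1,100, the knockout should read about 600, giving net signals of 1,000 and 500.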